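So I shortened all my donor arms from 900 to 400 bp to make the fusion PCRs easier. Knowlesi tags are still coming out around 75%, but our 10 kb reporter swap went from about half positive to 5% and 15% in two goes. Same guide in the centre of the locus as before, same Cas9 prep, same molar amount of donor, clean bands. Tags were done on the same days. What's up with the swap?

The shorter arms are the likeliest cause. A tag usually has homology right beside the cut, where 400 bp is plenty. With a central guide in a 10 kb replacement, each broken end is about 5 kb from its matching arm, so much more DNA must be resected before repair can start. That less efficient repair is likely to depend more on arm length, and as fewer cut parasites survive, those that escaped cutting make up more of the culture. Your same-day tags argue against a general problem with the parasites or electroporation.

I'd go back to 900 bp arms for the swap and keep 400 bp for tags. If the fusion PCR is the nuisance, assemble the long donor once in a plasmid, sequence it, and amplify or cut it out as needed. Any leftover original donor could serve as template, with nested primers helping to give a clean product.

To confirm it, transfect both versions at equal molarity into one schizont prep and score them on the same day. Recovery to about half with the long arms settles it. If both do badly, sequence the swap's guide plasmid and donor, since the tags don't control for those. Check too that the shortened donor kept the same deletion boundaries and contains no intact guide target.

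If you want to keep the short arms, try two guides, each cutting just inside one end of the deletion, ideally within about 100 bp of its arm. That puts homology next to both breaks, but it means more cloning, so it mainly pays off if you'll swap this locus repeatedly.

If you just need the line, clone the 15% culture now, before wild type has a chance to outgrow it. Screening 20 to 30 clones should give about three or four positives. Check both junctions with primers outside the arms, and confirm loss of the original sequence.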